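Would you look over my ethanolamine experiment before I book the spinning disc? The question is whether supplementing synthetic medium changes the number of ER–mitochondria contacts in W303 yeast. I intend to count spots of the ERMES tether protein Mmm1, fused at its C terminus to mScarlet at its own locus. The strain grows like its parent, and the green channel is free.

Use the green channel for a mitochondrial matrix marker. Roughly one W303 cell in four with a C-terminal Mmm1 fusion has spots that are off the mitochondria and show no other ERMES subunits. A simple tally would call these contacts, and neither normal growth nor native expression excludes them. The frequency under your supplement isn't established, so check each medium separately.

1. Image about 100 live cells from top to bottom in steps of 0.2–0.3 µm. Make sure that even small mitochondria show clearly, or their contacts will appear detached.
2. Compare the channels slice by slice, since a projection can superimpose separate objects. Accept spots adjacent to the matrix signal, because ERMES sits on the mitochondrial surface.
3. Keep Mmm1 for this comparison if essentially no spots are detached in either medium.

If you do find detached spots, move the tag to the C terminus of another ERMES subunit, Mdm12 or Mdm34, at its native locus. Put that strain through the same check, and use it for both media.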